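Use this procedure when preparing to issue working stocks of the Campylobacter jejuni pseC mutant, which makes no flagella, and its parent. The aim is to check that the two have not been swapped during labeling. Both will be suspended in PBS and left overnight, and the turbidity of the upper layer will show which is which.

Medium and timing need special care when a flagellar defect is partial. The cjridA mutant, for example, reproducibly settles less at 24 hours in Mueller-Hinton broth with 0.002% Tween-20, while PBS is suspected, on slender evidence, of masking it. The pseC mutant lacks flagella entirely and stays suspended in ordinary PBS, so this check needs no detergent or pilot.

1. Suspend each stock in 5 mL of PBS at an OD600 of 1.0 in a glass tube, so that both start at the same density.

2. Remove the top 1 mL and read it to obtain a baseline.

3. Leave the tubes in air at room temperature for about 24 hours. Do not move them, because that can resuspend the sediment.

4. Read the top 1 mL again and calculate the percentage drop in OD600, which measures autoagglutination.

5. Expect the parent to clear substantially and the mutant to remain cloudy. If the tubes match their labels in this way, accept the PBS result and issue the stocks.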